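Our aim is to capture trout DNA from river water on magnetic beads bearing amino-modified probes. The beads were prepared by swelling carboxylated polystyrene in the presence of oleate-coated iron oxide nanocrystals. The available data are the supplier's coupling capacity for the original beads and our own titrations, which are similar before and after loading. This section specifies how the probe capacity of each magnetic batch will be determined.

A capacity copied from the supplier, with the steady titration as justification, could be about threefold too high. Oleate-capped quantum dots settle at bead surfaces and probably block carboxyls, while their ligands apparently add titratable groups. Whether iron oxide does likewise is uncertain, so every loaded batch will be assayed directly.

Replicate 5 mg samples will be activated with excess EDC/sulfo-NHS (MES, pH 5, one hour) and reacted overnight with the cleavable amine N-APPA (phosphate, pH 8). A higher dose will verify saturation. Washed beads will receive 4 mM TCEP for 45 minutes, then be pelleted and rinsed twice. The pooled, bead-free supernatants will be read at 343 nm.

Capacity in nmol/mg will be reported as 10⁶AV/(8,000lm), using blank-corrected absorbance A, volume V in mL, path l in cm and mass m in mg. Original beads, solvent-swollen beads and no-EDC controls will run alongside. The loaded value will serve as a ceiling, with probe input optimized separately.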